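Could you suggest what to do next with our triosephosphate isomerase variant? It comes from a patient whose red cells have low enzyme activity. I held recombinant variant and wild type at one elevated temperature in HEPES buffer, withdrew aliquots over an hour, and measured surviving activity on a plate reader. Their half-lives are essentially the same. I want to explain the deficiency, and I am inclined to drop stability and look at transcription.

Keep stability open until you have repeated that time course under crowding. Red cells are packed with haemoglobin, and a variant that lasts normally in dilute HEPES may fail sooner in such company.

Set up variant and wild type, each with and without 30% Ficoll 70. Add three volumes of 40% (w/v) stock, or plain buffer, to one volume of enzyme, keeping protein concentrations equal. Find a temperature that gives measurable decay in both media, then heat all four side by side in triplicate. Chill the aliquots and equalise their Ficoll by dilution before assaying.

Normalise to each mixture's unheated control. If decay is exponential, fit its rate constant, k, and calculate R = k(variant)/k(wild type) for each medium. If R(Ficoll)/R(buffer) has a confidence interval above one, Ficoll selectively harms the variant. Wild type in Ficoll is indispensable, because its rate may change too.

Support for such hidden defects is limited, and yours may have none. If a gap appears, titrate Ficoll and try dextran and sucrose before crediting crowding.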